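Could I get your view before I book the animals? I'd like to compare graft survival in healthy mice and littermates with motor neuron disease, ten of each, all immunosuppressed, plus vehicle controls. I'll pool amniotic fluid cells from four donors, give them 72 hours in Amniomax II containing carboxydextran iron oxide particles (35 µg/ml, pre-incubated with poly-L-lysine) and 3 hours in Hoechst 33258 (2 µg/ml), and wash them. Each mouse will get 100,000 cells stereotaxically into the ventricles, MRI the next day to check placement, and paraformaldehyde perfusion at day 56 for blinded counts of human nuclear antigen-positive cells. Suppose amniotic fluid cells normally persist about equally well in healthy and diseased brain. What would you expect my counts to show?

I first wonder whether these cells will tolerate the labels. Iron loading with poly-L-lysine works best in adherent, endocytic cells that can store particles in lysosomes, and cultured amniotic fluid cells fit that description. The dose of 35 µg/ml is ordinary. Hoechst binds DNA and can slow division, but this is a modest exposure followed by washing. Some loss of fitness is possible, yet both groups receive the same preparation. To change the comparison, the labels would have to kill nearly everything or harm cells selectively in one host, and I have no good reason to expect either. A viability check at injection would catch gross damage.

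Then I think about the counting. Graft histology usually relies on cells being anchored in tissue, whereas these go into fluid, and loose cells can drift away or fall out of sections. However, these are adherent cells, and those remaining after eight weeks will probably be attached to the ventricular lining, choroid plexus or meninges. I would expect patchiness that calls for sampling throughout the ventricles, rather than a bias between groups.

Could host cells be mistaken for graft? Both iron and Hoechst can pass to mouse cells, but human nuclear antigen does not carry over as a durable nuclear label. The MRI only checks placement, and the vehicle controls show antibody background, so that worry doesn't affect this endpoint.

On your supposition, I expect similar counts in healthy and diseased mice, with essentially none in vehicle controls. Positive cells will probably be a minority of the 100,000 injected, clustered in and around the ventricles, with considerable scatter between animals. Ten per group could reveal a large difference, though it would not prove exact equality. I would book the animals.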